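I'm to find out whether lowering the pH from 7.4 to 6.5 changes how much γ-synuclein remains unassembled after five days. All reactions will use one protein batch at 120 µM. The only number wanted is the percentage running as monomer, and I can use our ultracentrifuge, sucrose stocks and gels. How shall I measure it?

Variation between preparations won't matter, since there's just one batch. A gradient would sort by sedimentation alone, and species that sediment alike get counted together. Dense oligomers can thus swell the apparent fibril content of 50% sucrose. Telling those apart means first pelleting and quantifying fibrils in plain buffer, at 100,000g for 30 minutes, then fractionating the supernatant, which retains the oligomers.

But that error only moves protein between two classes that I'm adding together anyway. Neither my numerator nor my denominator changes. I'll load whole reactions onto 10–50% sucrose and spin at 113,000g for four hours beside fresh monomer. After correcting for fraction volumes, I'll divide protein in the monomer zone by protein in all fractions, including the bottom.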